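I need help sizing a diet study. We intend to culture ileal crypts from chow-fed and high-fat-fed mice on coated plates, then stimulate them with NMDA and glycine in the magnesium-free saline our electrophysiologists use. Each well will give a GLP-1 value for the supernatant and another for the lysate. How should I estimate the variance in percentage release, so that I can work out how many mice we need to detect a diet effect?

That saline will be going onto adherent primary crypts, which can detach rapidly without Mg²⁺. Lost crypts would distort your lysate denominator, so your variance estimate could largely reflect cell loss.

Before estimating anything, put spare wells from each diet through the full procedure at 0 and 1.2 mM MgCl₂, with identical temperature, pH and handling. Leave controls in warm medium, and count the same fields before and after. If both buffers preserve attachment, confirm viability and secretion and keep your saline. If both lose more than the controls, correct the handling and repeat. If only zero fails, restore 1.2 mM throughout, then pilot 0.6, 0.3 and 0.1 mM.

Is this sure to work? No. It is the first thing to try, no safe minimum is established, and the remaining Mg²⁺ may mask NMDA responses. GLUTag cells tolerate its absence but cannot represent your mice's diets.

Choose the lowest concentration that preserves attachment, viability and basal release in both groups, and calculate your sample size from between-mouse variance in that buffer.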